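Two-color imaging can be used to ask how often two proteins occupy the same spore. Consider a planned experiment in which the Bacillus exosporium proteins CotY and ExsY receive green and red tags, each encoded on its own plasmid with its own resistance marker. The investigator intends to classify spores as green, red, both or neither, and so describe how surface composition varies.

A spore can retain a plasmid's resistance marker and still lack its fluorescent exosporium label. The marker is carried within the spore, whereas the label is supplied by the mother cell. For reasons that remain unknown, plasmid fusions leave some spores dark, often many in bench experience. Two plasmids yield doubly labeled, singly labeled and dark spores, so the four classes cannot be taken as natural variation.

For proportions, use single chromosomal copies, which are dimmer but label most spores. Place the fusions at a neutral site, each with its native promoter and ribosome binding site. A tandem insert with a terminator between the genes puts both labels on spores. It is workable, though not established as better than two plasmids, since differing protein and fluorophore pairings could also contribute to the contrast.

Select a few hundred spores in brightfield and score both channels against untagged spores. Give each class's fraction p among n spores with standard error sqrt(p(1 − p)/n). Base the description on independent preparations of the integrated strain.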